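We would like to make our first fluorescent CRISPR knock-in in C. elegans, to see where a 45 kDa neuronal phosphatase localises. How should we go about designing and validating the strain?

I'd insert monomeric GFP or EYFP (confirm it carries A206K) at the endogenous locus with a short flexible linker. mNeonGreen and mCherry can form puncta of their own in neuronal cell bodies. Choose a terminus shared by all isoforms and clear of targeting or lipidation motifs, and check CeNGEN for expected expression.

- Pick a guide cutting within about 10 bases of the insertion site, and silently disrupt its target in the donor.
- Inject 20 to 30 adults with Cas9 ribonucleoprotein, a rol-6 marker and about 25 ng/µl melted PCR donor with 35-base homology arms.
- Screen F1s from roller-rich plates by PCR, sequence the whole insertion, and outcross two independent lines twice.
- Compare phenotypes with wild type and the null, and check fusion size by western.

Image untagged worms alongside to identify autofluorescence. Confirm any puncta with a tag-only control and a second fluorophore. If PCR screening yields nothing, a self-excising selection cassette makes rare insertions easier to recover.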